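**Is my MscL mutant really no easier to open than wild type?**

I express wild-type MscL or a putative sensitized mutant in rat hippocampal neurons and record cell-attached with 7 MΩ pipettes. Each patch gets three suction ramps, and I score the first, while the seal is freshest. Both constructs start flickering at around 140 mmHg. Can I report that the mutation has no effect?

**Best answer**

Scoring the first ramp is common, but it can hide a real difference. Early ramps often evoke flickery partial responses with similar thresholds across variants, probably because the cytoskeleton resists stretch.

Keep ramping to about 150 mmHg and releasing, starting with roughly ten cycles. Look for full responses, which are larger, less noisy and close sharply on release. Classify sweeps blind, average each class separately per cell, and compare the full thresholds. Report partial thresholds and unconverted patches separately. The evidence is limited, so check that excised patches give thresholds near your full ones.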